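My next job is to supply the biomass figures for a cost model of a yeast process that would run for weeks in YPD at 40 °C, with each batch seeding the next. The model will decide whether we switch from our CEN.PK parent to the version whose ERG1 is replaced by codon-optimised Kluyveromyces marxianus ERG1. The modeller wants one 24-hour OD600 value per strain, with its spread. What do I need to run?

The quick way would be to shift 30 °C cultures to 40 °C and send tomorrow's readings. But nearly every batch in this model starts from cells that have already been hot. With these strains in YPD at 40 °C, the replacement gives no detectable density gain in passages one and two, then leads in passages three to seven. Tomorrow's numbers would make the switch look worthless, and the model would repeat that error for every batch. I need a week of serial passages.

1. I will pick five single colonies of each strain and grow them separately in YPD at 30 °C. These give me ten independent lines.

2. I will start each line at OD600 0.1 in 20 mL of YPD, shaking at 200 rpm and 40 ± 0.5 °C.

3. After 24 hours, I will measure OD600, diluting samples into the instrument's linear range and correcting for the dilution.

4. I will restart each line at 0.1 in fresh YPD. The transfer volume in millilitres is 2 divided by the OD600, so a reading of 4 would call for 0.5 mL of culture and 19.5 mL of medium. This is the step that matters most: the inoculum must come from the previous hot flask. Using a new 30 °C culture would only repeat passage one.

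5. I will continue through seven passages. That makes 70 cultures and about 1.4 L of YPD, plus precultures, and I will need weekend cover.

6. At each passage, I will compare five lines against five with a two-sided Welch's t-test. I won't pool days, since successive readings of one line aren't independent.

7. I will plot the series to confirm that densities have levelled off and the lead persists.

The modeller will get each strain's passage-seven mean and standard deviation for routine operation, with the early passages listed separately for start-up.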